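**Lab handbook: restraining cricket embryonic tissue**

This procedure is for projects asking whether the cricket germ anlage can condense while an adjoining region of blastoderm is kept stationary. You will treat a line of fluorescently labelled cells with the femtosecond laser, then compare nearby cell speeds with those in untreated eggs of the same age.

Most people would pick a plane with crisp cell outlines and burn the entire line there. In gastrulating fruit flies, however, burns 2–5 μm into the tissue hold temporarily and then release, while those against the vitelline membrane can last through mesoderm invagination. This comes from working experience, without paired trials. Adopt it as your assumption for crickets.

1. Focus where the tissue meets its stationary envelope, because a few micrometres matter.
2. Refocus along the line, because the egg's curvature changes your depth.
3. Begin at 200 mW at the back aperture for 40 ms per spot. These are fly settings for a 1,030 nm, 50 MHz laser, so allow for tuning.
4. Pair interface and deeper lines in several pilot eggs, swapping sides, because the species differs. Expect deeper lines to release earlier, and keep the interface focus if so. Otherwise, change dose and position.
5. Record every 15–20 s for as long as restraint is needed, because kymographs reveal detachment and tearing.
6. Calculate restrained speeds from frames preceding either failure, and tabulate later frames separately.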